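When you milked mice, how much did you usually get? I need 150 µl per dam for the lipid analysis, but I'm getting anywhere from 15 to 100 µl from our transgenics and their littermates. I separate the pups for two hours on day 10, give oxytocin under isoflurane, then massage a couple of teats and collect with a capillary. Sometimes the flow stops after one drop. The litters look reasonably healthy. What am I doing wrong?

Most likely you're separating too briefly and using too few teats. Around 100 µl or somewhat more is a realistic yield, but 150 µl from every dam is ambitious. Day 10 is a good time, and healthy litters suggest a collection problem.

Extend separation to about four hours if your protocol allows, keeping the pups warm. Work through all accessible teats, moistening each with warm water and squeezing gently from the base of the gland toward the tip. Then go around again, since drained teats often refill.

Stopping after one drop suggests incomplete letdown. Use fresh oxytocin, commonly around 0.1 to 1 IU per mouse intraperitoneally, and allow five minutes before starting. Its effect is brief, so have a second dose approved for when flow fades. Keep the dam on a warm pad and the anesthesia no deeper than necessary.

If a second dose restores flow, letdown was limiting. If the glands look flat, suspect insufficient filling, and standardize litters to six to eight pups. If milk beads but won't enter the capillary, swap tubes or use gentle intermittent vacuum, which is easier with two people.

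Should you still fall short, pool days 10 and 12 for every dam. Keep separation time identical across genotypes because it affects milk fat. Ask the analyst about the minimum volume too, as many lipid methods need only 10 to 20 µl.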